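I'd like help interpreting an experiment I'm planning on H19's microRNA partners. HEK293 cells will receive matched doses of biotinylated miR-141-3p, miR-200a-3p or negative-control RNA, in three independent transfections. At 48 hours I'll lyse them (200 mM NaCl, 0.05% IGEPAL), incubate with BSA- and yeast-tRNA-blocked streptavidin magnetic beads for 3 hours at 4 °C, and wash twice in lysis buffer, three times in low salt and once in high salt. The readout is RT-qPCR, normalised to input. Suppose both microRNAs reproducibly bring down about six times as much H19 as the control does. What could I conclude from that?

Picture the transfected microRNA over those 48 hours. Some stays trapped in endosomes, while some reaches the cytoplasm, loads into Argonaute and samples transcripts at well above its natural abundance. It could destabilise H19 during that time, but your input normalisation accounts for a change in the amount available.

At lysis, it gets three cold hours with RNAs it may never have met, so some binding could form in the tube. Dilution and cold work against that, and any such binding would still have to depend on sequence to beat your control. This limits what you can say about where the complex formed, without erasing the association. During washing, H19 may also cling to beads, but it has the same opportunity in the control, so stickiness is an unlikely source of a reproducible sixfold difference.

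You could reasonably conclude that H19 associates specifically with both introduced microRNAs in this system, provided its Ct values are comfortably within the quantifiable range. They have nearly identical sequences and share a seed, so a common site is plausible. Mutating that site would test direct pairing, while binding at endogenous levels or functional sponging would need separate evidence.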